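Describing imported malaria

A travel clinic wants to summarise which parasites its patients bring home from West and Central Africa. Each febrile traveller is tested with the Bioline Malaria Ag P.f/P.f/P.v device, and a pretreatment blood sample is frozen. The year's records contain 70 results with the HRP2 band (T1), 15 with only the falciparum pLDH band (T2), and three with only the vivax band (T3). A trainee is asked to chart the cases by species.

The name of a band describes its intended target, and other antigens may bind there as well. On this device, P. malariae and P. ovale seem in most cases to produce T2 and no other test band. Following the printed labels would therefore absorb both species into the falciparum bar.

The correct chart shows 70 falciparum cases, three vivax cases and 15 cases of malaria of unresolved species. All 88 count as malaria, but the 15 should not be described even as probable falciparum. Band intensity cannot sort them, and the named categories may still conceal coinfections.

The frozen samples are then examined by PCR for all four species, and the chart is revised. This matters to patients too, because ovale can relapse from the liver, and anyone found to have it should be recalled for assessment. Initial treatment covers possible falciparum and never waits for PCR.

Support for this cross-reaction is limited, particularly for ovale, and results conflict between laboratories. A clinic should verify it by calculating T2 specificity against each non-falciparum species separately, since good performance against vivax can mask poor performance against malariae.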